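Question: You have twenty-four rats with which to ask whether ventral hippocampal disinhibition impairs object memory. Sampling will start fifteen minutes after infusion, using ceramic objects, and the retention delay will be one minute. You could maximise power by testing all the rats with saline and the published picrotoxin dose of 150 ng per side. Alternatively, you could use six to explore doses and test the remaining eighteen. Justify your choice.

Model answer: The first design treats tolerability as a fixed property of a dose, although it also depends on the animals and on how closely they are watched. If an unwanted effect pushes the measurement in the same direction as the hypothesis, extra subjects only make a biased estimate more precise.

Here the hypothesis predicts weaker novelty preference, but so might seizure activity or inadequate study of the samples. The larger experiment could therefore support a confident claim of amnesia that is exaggerated by an unknown amount.

I would explore doses first. At 150 ng, ventral picrotoxin can elicit seizure-related signs in most rats and reduce sampling, without shock or water restriction. Signs emerge within 5–30 minutes, overlapping this test. These are leading possible explanations for any deficit, and conflicting results between laboratories make a local check necessary.

I would watch the six continuously for shakes, twitching and convulsions, and lower the dose if any appeared, remembering that 100 ng can have the same effects. The other eighteen would receive the selected dose, saline and 250 ng muscimol in counterbalanced order. Muscimol matters because a short delay need not bypass the hippocampus: dorsal inactivation can impair performance at one minute. I would keep scoring signs, and claim memory impairment only if it persisted without them and with normal sampling.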